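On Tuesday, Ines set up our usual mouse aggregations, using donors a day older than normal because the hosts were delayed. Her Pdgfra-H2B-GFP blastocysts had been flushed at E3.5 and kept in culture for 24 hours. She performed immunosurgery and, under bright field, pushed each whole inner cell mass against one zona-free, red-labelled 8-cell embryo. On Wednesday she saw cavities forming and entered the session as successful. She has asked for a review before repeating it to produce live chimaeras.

The delay changed what this experiment requires. By that age, the inner cell mass (ICM) has usually sorted into epiblast and a polarised layer of primitive endoderm. **The endoderm must be the side that touches the host.** Ines left this to chance, so many of her pairs are probably the wrong way round.

A late ICM cannot supply trophectoderm, and any endoderm pointing outward stays in the place that host trophectoderm should occupy. The probable explanation, still unproven, is that early blastomeres can surround endoderm they touch directly, whereas polarised trophectoderm cannot later spread across it. The faulty embryos form cavities and can even implant, but should not be expected to give pups. Wednesday's observation therefore does not establish success.

She should examine the present batch for GFP on the outer surface and repeat the session as follows.

1. After immunosurgery, find the green layer under a fluorescence stereomicroscope. Any ICM with a sorted layer needs orienting, whatever its nominal age.
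2. Place the ICM and one zona-free host, slightly apart, in M2 with 300 µg/ml phytohaemagglutinin.
3. Still under fluorescence, roll the ICM until the green layer faces the blastomeres and the epiblast faces away. Only then nudge them together until they adhere.
4. Rinse in M2 and culture each pair separately in KSOM under oil. Look again in the well, since a loose ICM could turn and reattach.
5. Grow a pilot batch for 48 hours and stain for CDX2. Unbroken trophectoderm should cover every donor cell, with no endoderm reporter at the surface.
6. For pups, transfer aggregates after about 24 hours into the oviducts of day-one pseudopregnant females.

If the older stage is of no scientific interest, she can instead return to E3.5 ICMs, which need no orienting and can produce live chimaeras.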